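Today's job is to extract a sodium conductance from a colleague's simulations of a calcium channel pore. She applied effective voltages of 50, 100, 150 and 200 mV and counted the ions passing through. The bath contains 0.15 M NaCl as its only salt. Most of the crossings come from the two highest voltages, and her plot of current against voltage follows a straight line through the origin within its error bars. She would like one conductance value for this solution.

The 200 mV runs would worry me if I wanted a Ca²⁺/Na⁺ ratio from a mixture. That ratio depends on calcium blocking sodium and can collapse at such voltages, even when single-salt currents are linear. But this bath contains no calcium, so there is no block to lose, and the plot already supports a constant conductance over the range. I will use all four voltages, calculate each current as Nq/t from N crossings in time t with the unscaled charge q, and fit a line through the origin, weighted by counting error. Its slope is the conductance she needs.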